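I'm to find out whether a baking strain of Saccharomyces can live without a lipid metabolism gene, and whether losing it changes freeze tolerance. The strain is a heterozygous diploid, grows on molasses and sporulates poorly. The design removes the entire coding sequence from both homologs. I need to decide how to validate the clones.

The obvious worry is a truncated protein with residual activity, but complete deletion leaves nothing to encode one. More troubling is that I only get to study cells that cope, and those may be atypical. Even antibiotic selection doesn't guarantee the intended cells: Rhodopseudomonas can grow in kanamycin while apparently mostly plasmid-free, possibly through incomplete killing.

My atypical cells might be ones made homozygous along a chromosome. That can happen in every independent null of a Candida albicans gene, perhaps because it allows survival. I can only suspect it here, but agreeing clones could mislead me about both viability and freezing.

After screening by PCR, I'll sequence all nulls, the immediate parent and same-method control edits. Parental heterozygous sites should stay near an allele fraction of 0.5, and runs at 0 or 1 will mark losses. If every null has large ones, I'll use matched add-backs for freeze tolerance, and withhold "nonessential" until I've shut off a covering copy in a verified heterozygous background.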